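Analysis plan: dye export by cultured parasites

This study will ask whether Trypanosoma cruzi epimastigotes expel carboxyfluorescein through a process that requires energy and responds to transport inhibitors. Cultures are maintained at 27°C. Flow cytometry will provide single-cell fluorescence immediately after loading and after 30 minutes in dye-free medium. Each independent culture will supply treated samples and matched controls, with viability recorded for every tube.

The primary analysis will use cells loaded and allowed to export dye at 37°C. A parallel 27°C arm will describe transport at insect temperature. A negative result at 27°C alone will not establish absence, because inhibitor responses there can be several times smaller.

Transport inhibitors will be titrated in RPMI around 7.5 mM probenecid, 600 µM indomethacin and 200 µM MK-571. Energy depletion will use a 60-minute pretreatment with 40 mM azide in glucose-free PBS, with those samples and their controls remaining in PBS.

Three measures will be calculated separately at each temperature:

1. Net retention is the treated percentage above the matched control's 95th percentile, minus the control percentage.
2. The inhibition index is treated median fluorescence divided by control median fluorescence.
3. The efflux index is the median after loading divided by the median after efflux. It will also be compared with and without glucose.

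Shifts explained by cell death or unequal loading will not count as inhibition. Evidence for warming is limited to one strain, so a pilot will check both temperatures. Positive findings will be reported as ABCC-like activity.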